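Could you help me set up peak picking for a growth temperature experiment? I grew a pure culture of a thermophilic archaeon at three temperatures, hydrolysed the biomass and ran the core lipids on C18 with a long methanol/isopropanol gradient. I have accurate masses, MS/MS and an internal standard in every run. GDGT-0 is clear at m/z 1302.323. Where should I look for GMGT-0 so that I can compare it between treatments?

Most people would start a few minutes before GDGT-0, and you should too. That expectation misleads with branched lipids, where brGMGT-1a can appear as a double peak just after brGDGT-1a. Your archaeal compounds are isoprenoid, so the usual earlier elution applies.

Extract m/z 1300.307 at about 3 ppm and inspect that earlier region. As usual, distinguish GMGT-0 from the isomeric GDGT-1 by its suppressed loss of a whole alkyl chain in MS/MS. Integrate the confirmed peak, normalise to internal standard and biomass, and compare your three temperatures.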